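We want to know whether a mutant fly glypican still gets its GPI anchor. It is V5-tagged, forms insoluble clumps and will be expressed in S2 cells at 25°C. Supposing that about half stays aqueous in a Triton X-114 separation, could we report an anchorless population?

**Best answer:** You would be inferring absence from one feature's failure to interact, but features also fall silent when altered or enclosed. Aldehyde fixation can make malaria parasites invisible to an antibody, probably by changing its binding site.

Your clumps might keep the lipid from the detergent, creating an apparently anchorless population. That is the probable explanation for aqueous material in aggregating prion mutants, so check before reporting it.

Denature some lysate in 3 M guanidine for 45 minutes before separating. Masked protein should now enter detergent. Confirm the anchor with phospholipase (PIPLC), remembering that it fails at around 0.5 M guanidine. Dilute, separate and discard the aqueous phase, then dilute the detergent phase twelvefold before testing for enzyme-dependent release.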